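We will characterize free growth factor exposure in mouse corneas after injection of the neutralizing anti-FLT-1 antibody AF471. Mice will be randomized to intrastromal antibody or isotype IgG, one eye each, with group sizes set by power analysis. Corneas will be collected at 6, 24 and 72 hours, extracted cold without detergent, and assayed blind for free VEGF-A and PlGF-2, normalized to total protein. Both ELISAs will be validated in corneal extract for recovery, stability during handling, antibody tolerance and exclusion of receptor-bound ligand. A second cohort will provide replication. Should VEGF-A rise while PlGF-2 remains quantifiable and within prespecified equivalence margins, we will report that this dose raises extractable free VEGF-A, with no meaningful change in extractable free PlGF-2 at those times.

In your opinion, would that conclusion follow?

A sandwich ELISA responds to ligand whose epitopes are accessible in the extract. The cornea contains abundant soluble FLT-1, which binds both VEGF-A and PlGF-2, so an assay that also recognized complexes could confuse total ligand with free ligand. Residual AF471 might also bridge or obstruct the assay antibodies. Validation for exclusion of bound ligand, antibody tolerance and recovery in corneal extract addresses these routes to a false or hidden signal.

Needle injury could raise VEGF-A even if the antibody did nothing, but isotype-injected eyes receive the same wound and immunoglobulin load. Binding could also shift after homogenization, as dilution favors dissociation and antibody meets previously inaccessible receptor. Cold handling and demonstrated stability limit this concern without proving that the extract mirrors living stroma. That would matter for a claim about concentrations in the intact cornea, but the wording specifies extractable free ligand. The same qualification covers the heparin-binding growth factor left on the matrix by extraction without detergent.

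Unchanged PlGF-2 may seem surprising when its receptor is blocked, yet the two ligands can differ in production, receptor occupancy and clearance. An assay sitting at its floor would also give a flat result, but PlGF-2 must remain quantifiable, and the equivalence margins prevent mere imprecision from passing as stability, provided the confidence intervals fall within them. Protein leakage from inflammation could alter the denominator, although it would tend to lower both values and would not readily create a selective VEGF-A rise.

Finally, extra VEGF-A could reflect displacement from FLT-1, new synthesis or recruited cells. The proposed statement does not choose among these mechanisms, claim that the antibody selectively releases one ligand, or extend beyond the sampled times.

The conclusion would follow as worded, and the study can go ahead as planned. The risk of a misleading result appears low, and confidence in that judgment is fairly high, because the validation covers the likely interferences and the claim stays within what the assays measure.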